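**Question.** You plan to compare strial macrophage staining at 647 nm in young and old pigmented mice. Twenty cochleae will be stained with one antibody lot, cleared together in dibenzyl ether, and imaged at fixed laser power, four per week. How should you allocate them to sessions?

**Model answer.** Specimens will wait unequal times before an optical measurement. Any background that changes meanwhile gets credited to the label. Similarly, fluorescence from a mouse's brain can shift during running, possibly through changing blood absorption, and pass for neural activity.

Here the changing contributor is the stria, so late samples will seem more heavily labelled. Imaging old mice last could manufacture an age effect, while randomising merely spreads the error across both groups.

After one to two weeks in dibenzyl ether, the stria develops unexplained fluorescence at 647 and especially 790 nm, which can exceed specific staining even when the dye survives. Therefore allocate two cochleae of each age per session, and stagger staining and clearing. Begin dehydrating each batch about three days ahead, never rock it, and image within a week.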